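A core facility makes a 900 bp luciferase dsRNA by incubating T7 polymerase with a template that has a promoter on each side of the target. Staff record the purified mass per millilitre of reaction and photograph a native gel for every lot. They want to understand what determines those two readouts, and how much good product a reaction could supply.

Every duplex requires one finished transcript of each strand. On a shared target, the polymerases making them approach head-on, so completion probably suffers. Avoiding encounters requires separate tracks, hence two target copies, read outward from central promoters about 225 bp apart. Opposite travel yields complementary strands only if the copies are direct repeats. This arrangement gives roughly three to seven times the mass, although the mechanism remains inferred.

Transcripts must also end. Three terminators beyond each copy leave variable unpaired tails, so trim with RNase T1 before purifying. Expect fewer apparent multimers than with run-off, and confirm both gains against an existing lot.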